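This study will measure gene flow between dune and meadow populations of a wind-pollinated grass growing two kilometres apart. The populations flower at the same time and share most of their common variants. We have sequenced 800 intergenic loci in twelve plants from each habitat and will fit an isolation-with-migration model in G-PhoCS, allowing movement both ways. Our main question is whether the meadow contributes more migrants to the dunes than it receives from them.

We will run three independently seeded chains, calculating Nm for each as the mutation-scaled migration rate times the recipient's θ, divided by four. Above roughly 1, magnitude and direction can change between runs, probably because the populations approach panmictic mating. If either direction exceeds that level, both estimates will be considered suspect, however narrow their intervals. We will show every chain and report high gene flow of unresolved direction. We will claim asymmetry only if chains agree and replicate analyses of matched simulations recover one-way migration without making symmetric migration look unequal.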